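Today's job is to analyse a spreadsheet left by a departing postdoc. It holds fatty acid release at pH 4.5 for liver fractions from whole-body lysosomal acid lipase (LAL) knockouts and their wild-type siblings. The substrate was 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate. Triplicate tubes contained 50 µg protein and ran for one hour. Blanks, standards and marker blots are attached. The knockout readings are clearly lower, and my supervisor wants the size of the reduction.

Before calculating, I ask whether this assay gave LAL a fair chance to work. Trouble arises when triglyceride is emulsified with phosphatidylcholine alone. LAL is then weakly active, other acid lipases carry on, and a knockout can resemble a wild type. Here the substrate contained phosphatidylinositol and bis(monoacylglycero)phosphate, both negatively charged. LAL had the surface it needs, so the ordinary genotype comparison is appropriate and I have no reason to remake the substrate.

1. I will subtract the blanks and use the standards to convert each reading to nmol of fatty acid, checking that it lies within the calibrated range.
2. I will divide the amount released per tube by 0.05 mg protein and by one hour to obtain specific activity.
3. I will average the triplicates to give one value per mouse. The animal is my experimental unit, and counting tubes would exaggerate precision.
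4. I will look over the attached blots for comparable lysosomal enrichment and confirm that all samples shared one buffer, as I would for any fractionation.
5. I will plot the individual animals and calculate the difference between genotype means, with a 95% confidence interval from Welch's method, since the spreads may differ.
6. I will also express the reduction as 100 × (1 − knockout mean/wild-type mean), keeping the absolute rates beside it.

I do not need the knockout values to reach zero. Liver has other enzymes that hydrolyse triglyceride at acid pH, so some remaining signal is expected and does not suggest a failed deletion.

My summary will describe the result as the reduction in total acid triglyceride hydrolase activity in LAL-deficient liver fractions. I will put the substrate composition in the figure legend, because the percentage applies to those conditions, and then send the figure to my supervisor.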